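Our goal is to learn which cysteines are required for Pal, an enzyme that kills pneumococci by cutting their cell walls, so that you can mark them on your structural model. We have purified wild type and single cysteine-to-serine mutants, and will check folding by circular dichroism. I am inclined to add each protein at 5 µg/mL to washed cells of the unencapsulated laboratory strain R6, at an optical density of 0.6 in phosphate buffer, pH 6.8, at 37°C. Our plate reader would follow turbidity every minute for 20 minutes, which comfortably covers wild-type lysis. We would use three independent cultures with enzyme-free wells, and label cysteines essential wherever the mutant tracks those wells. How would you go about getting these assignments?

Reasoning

Pal is an amidase that uses a cysteine as its nucleophile, so replacing that residue should give a nearly flat trace. The harder question is whether other mutants could look equally flat while still cutting the wall.

Turbidity falls only after enough bonds have been broken for cells to burst, so a slow enzyme mainly produces a longer lag. If wild type needed three minutes to start clearing, a mutant with a tenth of its activity would need roughly thirty. It would track the blank throughout a window that comfortably covers wild type, and three cultures would simply reproduce the misleading result. Such losses are plausible when serine replaces a buried cysteine, even with a normal circular dichroism spectrum.

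Oxidation could also flatten a trace. The catalytic thiol must be reduced, and no reductant is listed in the buffer. Separately purified proteins can oxidise to different extents, and removing one cysteine may free another to form an inactivating disulfide. Circular dichroism could easily miss this too.

R6 carries its own autolysin, LytA, but spontaneous lysis will appear in the enzyme-free wells, and any amplification of Pal damage would make weak mutants easier to see. It mainly limits how long the assay remains readable. The missing capsule is harmless, since the peptidoglycan and the choline that Pal binds are both present.

The main risk is therefore labelling a merely helpful cysteine as essential, which is plausible enough to guard against, though far from certain. Run the planned screen with about 1 mM fresh dithiothreitol in all protein samples and wells. Then retest every flat mutant at 50 µg/mL for up to two hours, while the blanks remain stable, beside a wild-type dilution series that establishes the detection limit. Mark a cysteine as required only if its folded mutant still tracks the blank, stating that limit, and mark those whose mutants lyse late as contributing to activity.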